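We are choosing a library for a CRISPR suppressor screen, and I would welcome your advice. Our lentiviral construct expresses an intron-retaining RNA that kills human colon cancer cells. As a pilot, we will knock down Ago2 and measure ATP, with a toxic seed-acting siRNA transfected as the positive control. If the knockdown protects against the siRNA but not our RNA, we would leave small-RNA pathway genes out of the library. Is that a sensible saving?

Add a lentiviral seed-acting shRNA, such as shL3, to the pilot before you cut any genes. In human colon cancer cells, losing Ago2 blocks killing by transfected siRNAs while expressed shRNAs go on killing. Your pilot could therefore discard the very pathway the screen ought to find. Results vary between labs, and this arm checks how your own cells behave.

Two days after transfecting the Ago2 or control pool, transduce separate wells with your construct, empty vector, shL3 or scrambled shRNA, using an MOI of 3 for the hairpins. Confirm knockdown by western blot 96 hours after transfection. Select, reseed in quadruplicate and read ATP 120 hours later, normalizing each construct to its own negative control.

Look at shL3 first. Only if it is rescued does your RNA's continued killing count against RNA interference and support a smaller library. Expect it to stay toxic, which leaves the mechanism open, and in that case order the library with all four Argonautes and the small-RNA processing genes included.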